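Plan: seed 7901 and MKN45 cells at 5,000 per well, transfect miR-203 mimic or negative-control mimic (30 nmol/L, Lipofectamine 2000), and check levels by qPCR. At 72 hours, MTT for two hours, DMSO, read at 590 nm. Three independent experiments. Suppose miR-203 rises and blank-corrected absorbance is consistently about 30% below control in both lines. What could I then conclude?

Let's start with what differs between our wells. Lipofectamine and synthetic RNA can slow growth on their own, but our control receives the same lipid and the same 30 nmol/L of duplex. That shared burden largely cancels. To explain our result, the mimic preparation would need considerably more nonspecific toxicity than its matched control in both lines, which is possible but unlikely at this ordinary dose.

Next, we are measuring MTT reduction, which depends on both cell number and metabolism per cell. We could get 30% less signal from either, although fewer viable cells after 72 hours is the likelier reading. A direct count would settle that.

We should also watch the label on our cells. If 7901 means SGC-7901, it is a recognized HeLa-contaminated line. That leaves our within-line comparison intact, but we should authenticate it before counting it as gastric evidence.

So we can conclude that miR-203 mimic lowers viable-cell metabolic signal by about 30% relative to control mimic in both lines, consistent with suppressed growth or survival. We cannot yet distinguish slower division from increased death, identify a target, or say that endogenous miR-203 does the same, since our qPCR confirms delivery without measuring the active fraction.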